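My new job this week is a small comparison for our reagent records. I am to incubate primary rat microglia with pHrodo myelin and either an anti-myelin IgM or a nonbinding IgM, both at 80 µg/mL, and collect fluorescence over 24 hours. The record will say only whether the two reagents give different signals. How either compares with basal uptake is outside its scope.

Could the control mislead me? Control IgM can depress this signal below vehicle in rodent microglia, which matters whenever someone reads a gap between IgMs as increased uptake. But I am only being asked whether there is a gap, and the isotype comparison measures exactly that.

I will run both IgMs together in matched buffer in three independent experiments, divide their background-subtracted curve areas within each, and get a confidence interval from the log ratios. If the back-transformed interval excludes 1, I will record that the signals differ.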